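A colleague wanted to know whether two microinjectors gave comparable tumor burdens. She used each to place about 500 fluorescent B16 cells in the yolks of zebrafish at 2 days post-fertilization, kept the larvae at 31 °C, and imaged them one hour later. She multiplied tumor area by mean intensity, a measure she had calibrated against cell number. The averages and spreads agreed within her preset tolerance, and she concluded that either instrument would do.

Her comparison is sound. A single image becomes misleading when it stands for days of growth, because yolk grafts can expand, stall, or shrink, and B16 can rise and then collapse at 5 to 6 days post-fertilization. That course varies among labs, so anyone measuring growth should check it with daily images at two injection sites. These larvae, however, were imaged after one hour, before appreciable division or rejection could occur. Their signal reflects what the needle delivered. She can compare the averages and spreads as she did and use either injector.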